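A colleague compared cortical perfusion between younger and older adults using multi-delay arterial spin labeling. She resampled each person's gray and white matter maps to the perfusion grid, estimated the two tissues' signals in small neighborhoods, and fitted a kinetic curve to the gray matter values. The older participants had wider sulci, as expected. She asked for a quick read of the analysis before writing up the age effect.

The analysis needs a third compartment, cerebrospinal fluid (CSF). Label enters sulcal fluid and lingers there even at ordinary delays. A two-tissue fit credits it mostly to cortex, raising estimates by around a tenth. Because these groups differ in fluid volume, the bias could distort the age effect itself.

She should first fit and remove the arterial component. At every delay, she should then regress the difference signal on gray, white and CSF fractions together within 5×5 neighborhoods, and pass the gray coefficient to her kinetic fit.

The case for improved accuracy rests on simplified simulations, so her original analysis is a useful comparison. She can plot the relative change by delay and in 10% bins of gray fraction, leaving out voxels above 30% white matter. Reductions should cluster beside sulci and ventricles, with little change above 90% gray matter.

She should not present the CSF coefficient as an age effect on blood–CSF exchange. Arteries travel through sulci, and their residual signal ends up in that coefficient.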